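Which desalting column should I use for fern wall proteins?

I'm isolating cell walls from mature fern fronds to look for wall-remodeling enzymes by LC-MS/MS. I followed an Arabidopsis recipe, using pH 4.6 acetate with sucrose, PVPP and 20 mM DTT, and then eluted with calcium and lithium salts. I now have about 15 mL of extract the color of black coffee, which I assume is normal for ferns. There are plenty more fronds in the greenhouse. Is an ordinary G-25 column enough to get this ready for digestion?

G-25 will remove the salt, but I would start over. That color suggests oxidized phenolics, which can become attached to proteins and interfere with their extraction and identification. Anything attached will come off the column with your protein.

Mature Marchantia has this problem under the same conditions, although its total phenolics are comparable to those of easy plants. The remedy there is to have TCEP, or tris(2-carboxyethyl)phosphine, in the buffer before the blender starts. It reduces well in acid, while only about one DTT thiol in 40,000 is in its reactive form at your pH.

That remedy rests on improved color and workable proteomics in one species, and the best dose is unknown. For your fern, divide a batch of the oldest fronds and run your current recipe beside this one.

1. Start with 5 mM sodium acetate, 0.4 M sucrose and around 1% PVPP.
2. When you are ready to blend, dissolve in 10 mM TCEP, 20 mM DTT and protease inhibitors. Keep the DTT, as TCEP on its own is unproven here.
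3. Titrate back to pH 4.6. The hydrochloride form of TCEP will have pulled it well below that.
4. Give the washed fronds 30 seconds in the blender at 4°C with a generous volume of buffer, then pellet at 30,000 g for 15 minutes. Do this again with 0.6 M sucrose in acetate, and again with 1 M.
5. Wash the pellet with lots of acetate on a 25 µm mesh, crush it in liquid nitrogen and freeze-dry it.
6. Do two extractions in acetate with 0.2 M calcium chloride, then two with 2 M lithium chloride. Pool them and use your G-25 column now.

You are looking for a much lighter extract, probably still tan, and well-defined gel bands that repeat between preparations. If you get those, use the protein recovered per gram to decide how many fronds to cut.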